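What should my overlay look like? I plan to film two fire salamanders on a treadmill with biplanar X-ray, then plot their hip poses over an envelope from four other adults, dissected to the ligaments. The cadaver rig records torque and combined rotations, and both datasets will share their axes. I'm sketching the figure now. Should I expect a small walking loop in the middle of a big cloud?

Best answer: That picture assumes that extremes recorded in one small group will enclose the behaviour of another under different conditions. They need not, since new individuals bring new anatomy, and a test that avoids damage may never reach the margins. Your cloud describes four dissected hips, and your loop will come from two different, working ones. If you expect containment, you may trim off good frames as tracking errors.

Allow for an off-centre loop that pokes out. Despite matched axes and careful torque measurement, normal salamander walking can overshoot cadaver hip extension by roughly 20°, while using only about a third of the abduction-adduction range. Cadavers themselves can disagree by more than 40°. Those figures rest on little data, and nobody has established why the overshoot occurs, so yours may differ.

Draw each cadaver separately, and compare endpoints as well as total excursions, because equal excursions can conceal a shift. Keep well-tracked frames that fall outside, and use the living poses as your reference for judging gaits.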